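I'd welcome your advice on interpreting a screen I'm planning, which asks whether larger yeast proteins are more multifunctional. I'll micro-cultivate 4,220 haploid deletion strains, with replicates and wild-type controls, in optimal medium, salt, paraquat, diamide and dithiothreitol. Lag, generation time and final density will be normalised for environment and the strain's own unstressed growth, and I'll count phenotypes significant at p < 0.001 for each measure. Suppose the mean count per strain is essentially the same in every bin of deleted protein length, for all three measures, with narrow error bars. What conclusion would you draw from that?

Let's follow a cell into its well. It has already adjusted to its missing gene, and now it meets the stress, pauses, adapts and divides until growth stops. Lag, generation time and density capture those stages, while normalising to unstressed growth discounts general sickness. Dithiothreitol may oxidise along the way, but cells in every length bin face the same decline.

Could we be asking the cell too few questions? Three of our four stresses concern redox balance, so many functions go untested. Yet these stresses draw on transport, signalling, transcription, secretion and metabolism. If longer proteins generally did more jobs, sampling only some should lower the counts while preserving a proportional trend. To flatten it, the extra jobs would have to lie mostly outside these responses, or our hits would have to be mostly noise. Chance supplies only about four hits per condition and measure, so we can readily check that. With counts well above this floor, narrow error bars make the flat result informative.

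We would conclude that, among these nonessential genes and under these conditions, larger proteins are not detectably more pleiotropic. That counts against a general rule that bigger means more multifunctional. We should report the largest trend our intervals allow, without extending the claim to essential proteins or to numbers of biochemical activities.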